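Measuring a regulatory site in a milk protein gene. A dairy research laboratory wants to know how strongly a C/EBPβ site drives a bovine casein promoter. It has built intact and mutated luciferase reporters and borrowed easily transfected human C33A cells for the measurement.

Begin by showing that the host activates through such sites. Compare both reporters in C33A and mammary cells, requiring a known activating-site mutant to lose signal. Induction by overexpressed C/EBPβ is insufficient because it can be indirect. Papillomavirus reporters illustrate the danger: losing an activating C/EBPβ site can reduce output fourfold in keratinocytes yet hardly alter it in C33A, perhaps for want of the chromatin remodelers BRM and BRG1. Findings are few and conflicting, so the casein effect size must come from your own pilot.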